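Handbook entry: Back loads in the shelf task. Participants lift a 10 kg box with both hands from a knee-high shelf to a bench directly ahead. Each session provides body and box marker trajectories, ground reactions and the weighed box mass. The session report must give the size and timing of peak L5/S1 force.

1. Mark peaks in the first and last quarters of handling as provisional. Hand forces calculated from mass ignore surface support, tending to inflate peaks by up to about 25% and move them towards pickup or placement.
2. Confirm that the largest vertical pelvis residual, the artificial force balancing the model, is under 5% of peak net external force. Whole-phase averages can conceal brief failures.
3. Repeat some lifts with instrumented handles before finalising peaks, because laboratories report mixed results and our setup needs its own check.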